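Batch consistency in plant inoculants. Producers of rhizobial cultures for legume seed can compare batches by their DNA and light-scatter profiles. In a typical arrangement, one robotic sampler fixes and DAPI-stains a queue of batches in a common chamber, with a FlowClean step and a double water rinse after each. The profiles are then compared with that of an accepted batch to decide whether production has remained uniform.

Prepare the wash at 1%, using 1 mL of FlowClean per 99 mL of ultrapure water, and flush the whole sample path before the double rinse. At 10% or full strength, the cleaner can make a sound batch look abnormal, probably through residue acting during staining. Undiluted cleaner also offers little advantage over water in removing cells. Even with the diluted wash, about 1–4% of one batch's cell concentration may reappear in the next, making a 0.1% limit impractical. Few species have been checked, so confirm performance with interleaved blanks and manually stained portions.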